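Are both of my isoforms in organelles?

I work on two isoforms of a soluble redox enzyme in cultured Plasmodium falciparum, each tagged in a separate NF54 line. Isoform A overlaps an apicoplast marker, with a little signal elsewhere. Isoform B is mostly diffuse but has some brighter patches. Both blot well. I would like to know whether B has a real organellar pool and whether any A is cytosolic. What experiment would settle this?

Release the cytosol and see what stays. KAE609 inhibits PfATP4, causing cholesterol to build up in the parasite's plasma membrane so that saponin can open it.

The choice that matters most is to go up to 1 µM. Around 10 nM sounds generous against the growth EC50, and 100 nM may remove all your aldolase. Yet a cytosolic enzyme can be partly retained at 100 nM and wholly released at 1 µM, without loss of mitochondrial or apicoplast fluorescence. Underdosing could give B a fictitious organellar pool and conceal a small cytosolic pool of A.

Start with synchronized cultures at 30–34 h post-invasion in medium with normal sodium. Test your saponin batch beforehand, accepting it only if aldolase leaves drug-treated parasites and stays in controls.

For each line, set up three tubes of about ten million infected cells, containing vehicle, 100 nM or 1 µM KAE609. After 2 h, add saponin to those same tubes to reach 0.05%. Wash twice with PBS, take up the pellets in 2% SDS, and run equal parasite equivalents. Detect your tag, aldolase and EXP2, a membrane protein that should stay put. Then calculate:

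Retention = (tag/EXP2 with drug) ÷ (tag/EXP2 with vehicle).

If you still see aldolase, look for rings and retest the saponin before trying more drug. Do not simply subtract residual aldolase, since your isoforms may escape less readily.

Interpret the 1 µM lanes. Disappearance of B supports a cytosolic location. Persistent A suggests an organellar or membrane-associated pool, and a slight loss may reflect cytosolic A, provided soluble luminal markers hold steady. To identify the compartment, view unfixed extracted parasites on poly-lysine with organelle markers within about 15 minutes.

The evidence for this dose is limited to one enzyme's isoforms, and the minimum needed is unknown. Add concentrations if retention is still declining, and ideally show that leaderless A is released completely.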